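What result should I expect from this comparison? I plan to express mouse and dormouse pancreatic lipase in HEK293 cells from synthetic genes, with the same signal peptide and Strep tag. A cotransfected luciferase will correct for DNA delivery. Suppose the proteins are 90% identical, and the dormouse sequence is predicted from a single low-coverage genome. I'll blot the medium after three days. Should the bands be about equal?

Best answer: People will bring up transfection efficiency, but your luciferase accounts for that. I would ask how well anyone knows the second sequence, given that it has been determined only once. Gene synthesis turns a sequencing mistake into a real molecule. A premature stop gets noticed, whereas nearby insertions or deletions can shift the frame and restore it, changing a few residues in an otherwise respectable protein.

If the dormouse prediction contains such a patch, its band could be far weaker, and you'd be tempted to explain that by dormouse physiology. If it's correct, the bands may be similar, although real homologues can differ too.

I can't say which applies, and my caution rests on one example. In rhesus lymphocryptovirus glycoprotein H, the RefSeq sequence has a probable misassembly around residue 614. The open reading frame is preserved, a cysteine disappears, and expression is severely reduced. Percentage identity and matching tags therefore support no forecast of equal bands until the record has independent confirmation.

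Find a second genome from that species, or sequence the gene from tissue. Align both versions with several mammalian lipases and read every difference, watching for missing conserved cysteines, new prolines and short mismatched runs beside gaps. Inspect the native DNA at those spots, and prefer the version backed by reads and conservation. If the two disagree, express both beside mouse to see whether that segment affects the yield.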